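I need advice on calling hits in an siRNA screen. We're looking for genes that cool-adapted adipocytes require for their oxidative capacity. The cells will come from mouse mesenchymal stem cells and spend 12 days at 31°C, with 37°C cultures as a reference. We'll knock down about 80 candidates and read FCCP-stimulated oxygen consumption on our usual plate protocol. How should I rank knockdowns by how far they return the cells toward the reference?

First make sure there is a gap for a knockdown to close. With 1 µM FCCP in glucose, pyruvate and glutamine and no added fatty acids, these adapted cells exceed the reference maximum when read at 31°C, but match it at the customary 37°C. A knockdown that abolished the gain could therefore look inactive. Their 2.5-fold higher baseline persists in the warm assay, so it won't alert you.

Transfected cells may behave differently, so pilot both cultures with non-targeting siRNA at both assay temperatures. Titrate FCCP in each condition and subtract respiration remaining after rotenone and antimycin.

Where there is a clear gap, score each siRNA as (adapted control maximum − knockdown maximum) / (adapted control maximum − reference maximum), using values from one plate. A score of one means a return to the reference, although acute cooling of reference cells could enlarge that denominator.

If the pilot shows the gap at both temperatures, perhaps after a dose change, screen at one. If it appears only at 31°C, run both, rank on the 31°C scores, and list every maximum with its assay temperature.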